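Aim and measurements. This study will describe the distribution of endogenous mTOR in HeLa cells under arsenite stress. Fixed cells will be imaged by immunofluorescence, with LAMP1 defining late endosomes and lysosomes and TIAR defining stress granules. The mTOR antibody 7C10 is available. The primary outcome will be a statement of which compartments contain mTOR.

Staining and analysis. Each pool will have its own antibody, because in this system 7C10 labels late endosomes and lysosomes whereas another mTOR antibody labels granules. Analyzing 7C10 alone could therefore produce an unsupported claim of exclusion. We will score 7C10 against LAMP1, and a reported granule-staining antibody, with sc-1549-R the likely candidate, against TIAR. These two rabbit antibodies will go on separate sister coverslips, stressed and fixed alike, each carrying both markers. A compartment stained by just one will be recorded as an antibody-dependent location.

Is this certain to locate mTOR? We can rely on 7C10 to show the lysosomal pool, and the disagreement between antibodies is established for one pair in these cells. The granule signal is less secure. Entry of mTOR's partner Raptor into granules favors a real pool, but cross-reaction with another granule protein remains possible.

Reporting. We will include an mTOR knockdown if a conclusion rests on granule staining, attribute every location to its antibody, and base no claim of absence on a single reagent.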